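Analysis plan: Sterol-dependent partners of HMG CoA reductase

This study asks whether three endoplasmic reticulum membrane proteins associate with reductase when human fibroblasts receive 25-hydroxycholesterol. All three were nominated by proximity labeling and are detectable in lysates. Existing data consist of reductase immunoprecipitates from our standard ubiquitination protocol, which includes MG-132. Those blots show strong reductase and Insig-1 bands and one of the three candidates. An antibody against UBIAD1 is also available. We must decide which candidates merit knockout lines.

The primary comparison for all three candidates will be brief sterol treatment versus vehicle, with no proteasome inhibitor in either arm. MG-132 can preserve reductase and raise bound Insig-1 while lowering bound UBIAD1, so our existing controls cannot justify excluding the two missing candidates. Evidence for this effect is slight, and its cause and generality are unknown. We will therefore check it in parallel.

1. Cells will be depleted of sterols for 16 hours in 10% lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate.
2. The primary arms will receive vehicle or 1 µg/ml 25-hydroxycholesterol in the same medium for 45 minutes at 37°C. We will omit geranylgeraniol and extra mevalonate, because plentiful isoprenoids send UBIAD1 to the Golgi.
3. Two secondary arms will receive the same treatments after one hour with 10 µM MG-132, since inhibition may help some partners. These arms will be dropped first if material is short.
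4. Cells will be lysed cold in 1% digitonin with protease inhibitors, and reductase will be immunoprecipitated. Sterol-treated lysate will supply the IgG control. We will accept partial bait loss and correct poor yield by using more cells.
5. For each partner, binding will be calculated as background-subtracted partner signal divided by precipitated reductase signal.
6. A run will be interpreted only if this ratio increases with sterol for both Insig-1 and UBIAD1 in the primary arms.
7. A candidate will advance if it exceeds the IgG control and its ratio reproducibly rises with sterol. Failure to bind under MG-132 will not disqualify it. Binding seen only with MG-132 will be reported with that qualification.

Neither missing candidate will be rejected until it has been tested with and without inhibitor side by side. Pending that test, we will describe its binding only as undetected in proteasome-inhibited cells.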